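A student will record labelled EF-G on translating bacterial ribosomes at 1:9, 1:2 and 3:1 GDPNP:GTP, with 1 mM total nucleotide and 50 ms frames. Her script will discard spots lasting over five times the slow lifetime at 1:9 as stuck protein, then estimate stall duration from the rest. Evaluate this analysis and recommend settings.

The cutoff is calibrated at one proportion of inhibitor to substrate and applied at others. Wherever a stalled enzyme can reload without departing, more inhibitor means more repeated blocks before substrate releases it, so the timescale itself shifts.

Here the cutoff would fall at roughly ten to fifteen seconds, removing around half of the real stalls at 3:1. The survivors would look misleadingly similar across mixtures, suggesting a fixed lifetime.

In fact, EF-G stalls become several times longer over this range, as well as more frequent, probably because escape involves exchanging GDPNP for GTP on the ribosome. She should drop the cutoff, record for several minutes, correct for bleaching and treat truncated events as censored. After adding a GTP-only control, she should fit two exponentials to each condition with its own slow fraction and slow lifetime. A lifetime that rises with the ratio supports exchange and must be reported with that ratio.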